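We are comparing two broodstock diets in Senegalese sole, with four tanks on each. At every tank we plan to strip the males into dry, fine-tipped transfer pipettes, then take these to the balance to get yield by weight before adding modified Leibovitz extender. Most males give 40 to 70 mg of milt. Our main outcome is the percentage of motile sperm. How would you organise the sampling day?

Weigh each pipette with the extender already inside, and collect into that. Urine is practically impossible to keep out of sole milt and seems to activate the sperm prematurely. A few minutes waiting for the balance would lower motility, and unequal waits could distort your diet comparison.

Load 160 µL of extender, four times your lowest expected yield, and weigh the pipette. Squeeze the liquid down to the tip. Massage the testes gently, press along the ducts, and draw every drop directly into the extender, including the first drop and any containing urine. Mix gently.

Now reweigh. The gain in milligrams approximates the milt volume in microlitres. Empty the pipette into a microtube and bring the extender up to four times that volume, so a 55 mg gain needs another 60 µL. Hold tubes over ice, then at 4°C.

Alternate tanks between diets and score every sample after the same short interval, because diluted sperm still declines within hours. Activate 1 µL in about 20 µL of seawater and take triplicate readings at 30 seconds.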